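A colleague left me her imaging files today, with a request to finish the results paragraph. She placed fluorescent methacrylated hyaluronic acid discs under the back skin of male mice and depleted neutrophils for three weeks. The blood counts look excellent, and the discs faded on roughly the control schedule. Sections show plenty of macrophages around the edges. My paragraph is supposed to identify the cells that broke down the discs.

It is tempting to credit those macrophages, but I do not know how many neutrophils reached the discs. A handful, continually replaced, might provide ample oxidant. Today I can only write, "Depleting circulating neutrophils did not appreciably alter degradation, and their role remains unresolved."

What would let me say more? I will extract half-lives and plateaus from baseline-normalized signals, then obtain depleted-to-control ratios of implant neutrophils on day 1 and near the control half-life, staining Ly6G intracellularly. Even a tenfold reduction would not clear them.

Above all, I need to switch off their chemistry. That means discs in gp91phox-deficient males and normal males of the same background. I also need irradiated, stem-cell-transplanted hosts, sampled while discs are stable and when fading starts. Oxidized alginate, which hydrolyzes, should fade equally with or without irradiation.

If discs persist without the oxidase and start fading when neutrophils return, I will report support for a key neutrophil role. Macrophages are affected too, so claiming specificity would require neutrophil-restricted deletion or rescue with normal neutrophils.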